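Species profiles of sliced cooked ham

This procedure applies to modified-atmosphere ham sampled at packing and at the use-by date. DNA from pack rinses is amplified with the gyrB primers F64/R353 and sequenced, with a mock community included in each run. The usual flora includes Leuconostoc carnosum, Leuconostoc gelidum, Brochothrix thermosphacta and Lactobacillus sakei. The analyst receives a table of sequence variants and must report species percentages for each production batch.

1. **Retain parE reads.** The primers amplify this gyrB paralogue, which provides around 60–90% of Leuconostoc reads, 80% of Brochothrix reads and 30% of L. sakei reads. Removing it as off-target tilts the profile strongly towards L. sakei.
2. **Classify against both genes together.** Use labelled, amplicon-length references from several genomes per species. Base thresholds on their distances, because strains of one species may share only 94–95% gyrB identity.
3. **Report the sum.** Species percentage = 100 × (species gyrB + species parE) / (sample gyrB + sample parE). Never halve it, because that would undercount the species yielding both products.
4. **Record parE / (gyrB + parE) for each species and sample.** It is normally fairly stable, so swings well beyond about 13 percentage points call for checking read depth and assignments.
5. **Count lineages separately for each gene.** One strain can contribute a variant of each.
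6. **Check the mock community and selected 16S profiles.** Results are semiquantitative, and Leuconostoc and especially Brochothrix can remain underestimated. Remeasure the gene shares whenever primers or PCR conditions change.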